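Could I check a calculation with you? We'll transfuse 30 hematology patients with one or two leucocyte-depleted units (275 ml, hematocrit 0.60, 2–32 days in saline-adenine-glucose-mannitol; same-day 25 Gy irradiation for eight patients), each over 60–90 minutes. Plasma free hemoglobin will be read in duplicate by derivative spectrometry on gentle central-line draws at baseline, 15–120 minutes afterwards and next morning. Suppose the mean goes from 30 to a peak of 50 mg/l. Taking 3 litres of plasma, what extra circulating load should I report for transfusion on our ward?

I'd report about 60 mg of extra circulating free hemoglobin per transfusion episode, at the peak. The rise is 50 − 30 = 20 mg/l, and multiplying by 3 litres gives 60 mg, taking the circulating pool from about 90 to 150 mg.

Let me see whether that size makes sense. A 275 ml unit at a hematocrit of 0.60 contains 165 ml of red cells, or roughly 55 g of hemoglobin. Storage hemolysis of roughly 0.1–0.3% would put 55–165 mg in the supernatant. With one or two units given, and some clearance during the infusion, a 60 mg increase is quite reasonable.

Could the eight patients receiving irradiated units be pulling the mean up? Irradiation does damage red cell membranes, but the extra hemolysis develops over days to weeks of further storage, and yours are used the same day. Those patients are also only about a quarter of the group, so to account for even 5 mg/l of the mean rise, they would each need almost 20 mg/l more than the others. A few hours after 25 Gy shouldn't do anything like that. Besides, these units are part of what your ward transfuses, so I'd keep all 30 patients in.

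The figure describes the net excess in plasma at that moment. The total delivered will be somewhat larger, since hemoglobin is being removed while you infuse and sample.

You could write: "Following transfusion of one or two units, mean plasma free hemoglobin rose from 30 to a peak of 50 mg/l, corresponding to an additional circulating load of approximately 60 mg, assuming a plasma volume of 3 litres." For its confidence interval, take the interval for the paired changes in mg/l and multiply both limits by three.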